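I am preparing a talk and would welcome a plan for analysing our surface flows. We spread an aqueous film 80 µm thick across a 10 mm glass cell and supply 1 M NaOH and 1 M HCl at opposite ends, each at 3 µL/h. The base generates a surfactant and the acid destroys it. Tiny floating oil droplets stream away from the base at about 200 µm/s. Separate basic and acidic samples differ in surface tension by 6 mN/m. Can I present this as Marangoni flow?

Yes. The usual worry with concentrated feeds arises in layers around a millimetre deep, where density differences may drive circulation as fast as yours without any surfactant. Your film is 80 µm thick, and buoyant speed falls with the cube of depth. For depth h, width L and viscosity μ, Δρgh³/(48μL) gives about 0.4 µm/s, even using the full 40 kg/m³ contrast between base and water. Pumping at rate Q adds Q/(hL), about 1 µm/s. Neither approaches your measurement, so proceed with the ordinary surface tension analysis.

1. Map the surface velocity by particle image velocimetry, averaging over about two minutes of steady feeding.
2. Take the speed U along the line between the inlets, away from the edges.
3. Calculate Δγ ≈ 4μLU/h. With water's viscosity, this comes to about 0.1 mN/m.
4. Present that as the approximate net tension difference acting across the film.

Quote the 6 mN/m as an upper bound. Spreading and mixing flatten the gradient in a running cell, so a much smaller working value is expected.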